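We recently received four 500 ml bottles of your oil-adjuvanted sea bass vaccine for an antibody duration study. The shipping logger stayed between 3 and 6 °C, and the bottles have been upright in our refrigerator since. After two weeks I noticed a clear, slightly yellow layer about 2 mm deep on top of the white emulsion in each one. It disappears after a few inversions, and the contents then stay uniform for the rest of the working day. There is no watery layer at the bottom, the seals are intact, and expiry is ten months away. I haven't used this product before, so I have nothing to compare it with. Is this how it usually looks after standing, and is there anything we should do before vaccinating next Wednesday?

Yes, that is normal for an oil-adjuvanted vaccine after standing. The droplets containing antigen settle slightly, leaving a thin layer of oil on top. Since yours remixes readily, stays uniform and has been kept cold, you can go ahead on Wednesday.

Until then, keep the bottles at 2 to 8 °C, away from the back wall where they could freeze. On the day:

- Let the bottles you need reach the temperature given on the leaflet, usually 15 to 20 °C, without direct heat, since cold emulsion is harder to inject.
- Shake as directed until evenly white, and remix after breaks.
- Prime the injector to remove air, then check the dose by delivering ten shots into a small graduated syringe or tube.
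- Use opened bottles within the stated period, usually the same working day.

Set a bottle aside and contact us only if it develops a watery bottom layer or will not remix, as that suggests a broken emulsion. A photograph of each bottle now will give you a handy reference for later deliveries.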